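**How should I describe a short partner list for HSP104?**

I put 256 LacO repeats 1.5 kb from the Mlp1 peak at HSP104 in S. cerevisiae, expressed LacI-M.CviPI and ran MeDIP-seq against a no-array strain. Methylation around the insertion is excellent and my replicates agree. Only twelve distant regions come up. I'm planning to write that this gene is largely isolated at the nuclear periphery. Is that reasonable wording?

Calling the gene isolated would attribute to HSP104 something your insertion site may have caused. At 1.5 kb from a pore attachment, the enzyme is probably on too short a leash to visit much of its surroundings. Moving it several kilobases outward can lengthen a partner list several-fold, sometimes more than tenfold. Your quality checks would miss this, since neighboring DNA gets methylated at either position and both replicates share the same leash.

Make another strain with the repeats 7–9 kb from that peak, first checking that you aren't landing near a different Mlp1 peak. Treat that range as a rule of thumb, since nobody has established an optimum. Keep the repeat number, induction and thresholds identical, then compare hits more than 30 kb away or on other chromosomes.

If the list expands while local methylation holds steady, placement was the likely limit, and your twelve may be the gene's closest partners. See whether they rank near the top. Until then, write "twelve distant contacts were detected from a viewpoint 1.5 kb from the Mlp1 site."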